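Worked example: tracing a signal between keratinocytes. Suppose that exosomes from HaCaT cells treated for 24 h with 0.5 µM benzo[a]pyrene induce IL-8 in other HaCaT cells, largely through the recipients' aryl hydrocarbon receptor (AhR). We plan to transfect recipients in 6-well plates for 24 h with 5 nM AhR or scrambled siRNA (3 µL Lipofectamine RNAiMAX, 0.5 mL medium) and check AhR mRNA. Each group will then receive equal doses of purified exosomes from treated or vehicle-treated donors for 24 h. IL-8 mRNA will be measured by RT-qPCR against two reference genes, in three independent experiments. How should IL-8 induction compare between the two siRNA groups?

IL-8 induction should be clearly weaker after AhR knockdown, comparing treated-donor with vehicle-donor exosomes within each siRNA group. Transfection toxicity could mimic this if it selectively disabled the AhR siRNA cells. However, 5 nM is a low dose, HaCaT cells generally tolerate RNAiMAX well, and the scrambled group receives the same reagent exposure. Normalising to two reference genes also accounts for modest differences in cell number. Toxicity is therefore an unlikely explanation. Provided AhR mRNA falls as intended, the expectation holds: scrambled cells should show the induction, while AhR-depleted cells should lose much of it, with some response remaining because knockdown is incomplete.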